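Why might a test reveal less the more often it is given? Mice with poor coordination can stay on a rotating rod as long as normal mice if they have had earlier sessions. Practice possibly lets them compensate, concealing a defect that untrained animals would show.

Similarly, people shown a mood-setting clip before each round of decisions keep reporting the mood, while its effect on their decisions shrinks, for unknown reasons. The common pattern is that experienced subjects give a poor picture of a first response.

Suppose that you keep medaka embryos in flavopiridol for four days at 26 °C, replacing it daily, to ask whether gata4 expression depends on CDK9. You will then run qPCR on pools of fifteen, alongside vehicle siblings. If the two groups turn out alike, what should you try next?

| Case | Repeated challenge | What may be hidden |
|---|---|---|
| Mice | Rod sessions | Poor coordination |
| People | Clips | An initial shift in choices |
| Medaka | Daily drug | An early change in gata4 |

You might therefore dismiss a real dependence. In medaka this is only a suspicion. In zebrafish, however, phosphorylation of CDK9's target, polymerase II Ser2, can recover within three days despite daily dosing, while Cdk9 protein rises and gata4 turns from low to high. In human cancer cells given other CDK inhibitors, a transcript can rebound even without that recovery.

Repeat the exposure with fresh embryos, measuring gata4 and phospho-Ser2 in the first few hours and daily until harvest. Express both relative to same-age controls. If inhibition fades, the phosphorylation ratio should dip and then climb towards one. Judge the gene from the earliest samples within that dip.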